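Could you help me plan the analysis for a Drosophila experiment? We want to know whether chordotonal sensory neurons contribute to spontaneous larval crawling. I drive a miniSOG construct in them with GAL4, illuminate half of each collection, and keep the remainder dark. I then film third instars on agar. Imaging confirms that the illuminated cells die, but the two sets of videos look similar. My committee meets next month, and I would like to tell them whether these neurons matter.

Each speed you recorded reflects genetic background, any burden from the construct, and whatever illumination did. Both groups carry the construct, so comparing them conceals that burden. In C. elegans touch neurons, miniSOG can impair crawling without light, so ablated animals may resemble their already defective siblings. Findings vary among labs and may not extend to flies, so test your stock as follows.

1. Find conditions that expose a deficit. In worms, that means undisturbed hermaphrodites on food. For larvae, verify that your assay detects abnormal crawling in an established chordotonal mutant. Hold age and temperature steady, and exclude vibration and stray light.

2. Record expressing larvae and background-matched noncarriers, each illuminated and dark, across several days. Include driver-only and construct-only larvae.

3. Examine the baseline before anything else, because it determines what your null means. Calculate dark carrier speed minus dark noncarrier speed. Use crawling itself, as a preserved sensory reflex can coexist with poor locomotion.

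4. Calculate the light effect as illuminated noncarriers minus dark noncarriers. The added ablation effect is illuminated carriers minus dark carriers, minus that light effect. Give all three estimates confidence intervals that account for plate and day.

5. Read the pattern. If dark carriers are slow, an absent ablation effect leaves your question open, regardless of confirmed cell death. The insertion or background might be responsible, so try independent lines or weaker expression. If both carrier groups match noncarriers and the mutant is impaired, your null is informative.

6. Confirm by silencing the cells reversibly with ACR1. Feed retinal and compare green light near 520 nm with red at 630 nm. Include larvae without retinal and larvae without expression, and measure this stock's baseline too.

If neither the construct nor light alone changes crawling, you can present your original comparison.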